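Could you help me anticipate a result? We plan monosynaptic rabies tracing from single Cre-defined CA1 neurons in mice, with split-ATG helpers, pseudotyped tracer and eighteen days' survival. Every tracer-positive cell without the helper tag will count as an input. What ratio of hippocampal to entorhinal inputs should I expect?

Your count assumes that a component switched off contributes nothing. Suppression usually leaves a remainder, which matters when the signal is small. Software set to remove the natural wobble from speakers' vowels, for instance, can leave much of it in their headphones, probably through tracking errors.

Here, helpers probably leak enough TVA receptor without Cre to admit tracer, but too little tag to stain. Even with your reagents, false inputs appear near the injection while entorhinal cortex stays clean. They can rival one starter's local inputs, so expect an inflated ratio, possibly doubled.

Inject several no-Cre mice identically and wait the same eighteen days, because labelling accumulates. Confirm that they lack entorhinal cells. Subtract their mean from your mean local count only, then divide by the mean entorhinal count. Finally, recalculate each brain using the highest control count, and claim only what survives.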